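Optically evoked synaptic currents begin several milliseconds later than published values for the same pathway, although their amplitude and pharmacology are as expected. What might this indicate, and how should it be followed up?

The likeliest explanation is a direct connection whose axons reach threshold slowly, because of dim light or weak opsin expression. A reporter allele such as Ai32 can give later onsets than a virus, with jitter staying low under strong flashes. Cooler recordings add further delay. A polysynaptic route is less likely, but can show the same pharmacology.

First, check timing with a photodiode at the specimen, since shutters can add milliseconds, and confirm that your onset definition and expression route match those behind the published values. Then increase the intensity and warm the bath to 32 to 34 degrees. Jitter below about 0.5 ms favors direct input even if onset stays late, whereas persistently variable onsets and failures suggest a relay.

The best test is 1 µM TTX followed by added 4-AP (100 µM to 1 mM), using longer pulses. Recovery supports a monosynaptic connection. Failure is inconclusive with weak expression, so allow another two weeks if using a virus.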